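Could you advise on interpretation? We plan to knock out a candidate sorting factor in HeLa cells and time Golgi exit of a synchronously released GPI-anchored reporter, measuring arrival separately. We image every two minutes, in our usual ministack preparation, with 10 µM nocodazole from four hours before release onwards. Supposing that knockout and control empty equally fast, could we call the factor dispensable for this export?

You are removing one component and watching only the end result, which can mislead when a second route does the same job. That requires the second route to be working. In ordinary cells lacking the adaptor AP-1, for instance, microtubule-dependent tubules drain the Golgi and hide the defect. Your ministack preparation, however, has already lost the microtubules on which those tubules depend, so they cannot cover for your knockout.

Go ahead with the usual analysis. Fit each decline from its peak, and compare time constants across independent experiments. If they agree closely, conclude that the factor is not needed for normal exit speed of this reporter in your preparation.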